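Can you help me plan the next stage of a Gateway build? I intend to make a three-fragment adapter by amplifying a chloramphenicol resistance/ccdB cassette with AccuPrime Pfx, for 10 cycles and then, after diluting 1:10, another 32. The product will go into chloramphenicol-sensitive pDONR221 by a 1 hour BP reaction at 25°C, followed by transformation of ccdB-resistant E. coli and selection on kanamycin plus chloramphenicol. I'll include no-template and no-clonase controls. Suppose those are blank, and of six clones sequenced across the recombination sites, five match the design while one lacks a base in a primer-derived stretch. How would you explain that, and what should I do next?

A single missing base in a primer-derived stretch points first to oligonucleotide synthesis. Primer preparations contain a minority of molecules lacking one nucleotide, especially when long, and a proofreading polymerase faithfully copies them. One affected clone in six is unremarkable, whereas a design or ordering error would appear in all six.

Standard BP cloning assumes an ordinary insert, with the donor's ccdB killing cells that receive unrecombined vector. Here the insert itself carries ccdB, so the resistant host removes that counterselection. Chloramphenicol replaces it because this donor is sensitive: kanamycin requires the backbone, and chloramphenicol requires the cassette. The blank controls support that reasoning.

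The remaining concern is that nothing selects for working ccdB, and junction reads may not cover it. The gene is only about 300 bases long. At roughly a few errors per million bases per doubling, and perhaps 20 to 30 effective doublings before the reactions plateau, around 1 to 3% of copies would carry a mutation, and only some would be inactive. A resistant host also gives such mutants little advantage. Inactivation would have to be far commoner to threaten a set of five candidates, so it does not justify changing the build.

The odd clone is best explained by a primer synthesis error and should be discarded, with no need to repeat the PCR or reorder primers. Take two of the five matching clones, complete the sequence across the cassette, and maintain them in the resistant strain with both antibiotics. As the usual check on a new ccdB vector, transform equal amounts into resistant cells and a sensitive, F-negative strain such as DH5α, allowing for their competence. Expect almost no colonies from the sensitive strain, then proceed to the three-fragment LR reaction with a verified clone.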